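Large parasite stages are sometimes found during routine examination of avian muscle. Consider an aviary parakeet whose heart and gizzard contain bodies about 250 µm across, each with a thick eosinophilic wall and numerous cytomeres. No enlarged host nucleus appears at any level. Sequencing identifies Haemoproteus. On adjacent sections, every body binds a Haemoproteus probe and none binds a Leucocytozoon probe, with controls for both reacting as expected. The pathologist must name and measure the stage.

These bodies should be reported as Haemoproteus megalomeronts on their usual morphology.

The absence of an enlarged host nucleus, or central body, means different things in different genera. A Leucocytozoon megalomeront normally has one. When a large, walled Leucocytozoon structure lacks it, the structure may instead be a blood vessel filled with ordinary meronts. Its wall then needs testing by smooth muscle actin staining, together with a search for lining cells, luminal erythrocytes and branches.

In the parakeet, the probes assign the bodies themselves to Haemoproteus and exclude a Leucocytozoon coinfection as their source. Haemoproteus megalomeronts have no central body, so its absence is expected and gives no reason for actin staining or further searching through the block.

The pathologist therefore proceeds in the ordinary way. Each body is measured at its widest available profile and counted once, even if it appears in several sections. The report lists the affected organs, describes the walls and cytomeres, and records any rupture, hemorrhage, necrosis or inflammation in the surrounding muscle.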